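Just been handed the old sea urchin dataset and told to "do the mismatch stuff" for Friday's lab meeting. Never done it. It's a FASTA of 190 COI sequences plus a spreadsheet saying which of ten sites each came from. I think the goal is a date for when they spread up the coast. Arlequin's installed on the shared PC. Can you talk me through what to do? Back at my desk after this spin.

Aim for a mismatch plot, tau and a rough date by Friday. First align and trim the sequences in MEGA, checking for stop codons with the echinoderm mitochondrial code. Open the alignment in DnaSP, define sequence sets by site from your spreadsheet, and export an Arlequin project. Make a pooled version too.

In Arlequin, run AMOVA and pairwise PhiST. If sites barely differ, date the pooled version; otherwise analyse distinct groups separately. Tick Tajima's D, Fu's Fs and mismatch distribution under both demographic and spatial expansion, with 1,000 replicates. Plot observed and expected curves, both pooled and by site, since single sites can lose a hump by chance.

One smooth hump, significantly negative Fs (p below 0.02) and nonsignificant SSD and raggedness are consistent with expansion. Widely separated humps, ignoring any spike at zero, suggest mixed lineages, a stable population or possibly successive expansions. Hold off dating those even if the fit passes, because tau may follow just the dominant hump. Show the plots on Friday, and leave simulating the alternatives for later.

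The date in years is tau / (2 × sequence length × rate per site per year). Take a published urchin COI rate, halving it if it's pairwise divergence. For example, tau of 3, 600 bp and 1.5e-8 give about 167,000 years. Convert tau's confidence limits too.

This dates population growth, which may predate the spread up the coast, so also plot diversity by site to see whether it declines that way. Ask whoever gave you the data today whether that's the intended question and which rate the lab uses.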